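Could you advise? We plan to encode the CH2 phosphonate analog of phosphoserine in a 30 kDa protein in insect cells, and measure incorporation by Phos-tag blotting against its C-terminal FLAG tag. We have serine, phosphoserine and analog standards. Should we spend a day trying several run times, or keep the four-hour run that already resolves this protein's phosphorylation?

Truncated protein won't confuse you, since it lacks the tag. What concerns me is that your separation was tuned for one molecule and will be measuring its imitation. A substitute can travel quite differently, so settings that suit the original may display it badly. If four hours spreads out your analog band, you will undercount it and blame the insect cells.

Spend the day. Although its higher second pKa suggests a modest shift, the analog can run far above both other forms, and grow diffuse in runs long enough to separate them. Nobody knows why, and for your protein this is only a suspicion, which the standards will settle.

Try an 8% gel at 25 mA for 100–120 minutes alongside your usual run. Keep the shortest time that gives a compact, separate analog band, even if serine and phosphoserine coincide. Blot the whole resolving gel, and score the high band that matches the standard and appears only in cells given analog.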